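A microbiologist would naturally assume that Pseudomonas aeruginosa, being resistant to triclosan, can be counted on agar containing it. Yet brief handling in phosphate-buffered saline can sharply lower that count without killing the cells. The mechanism is unknown, but the pattern is general: a familiar response can depend on the preceding step.

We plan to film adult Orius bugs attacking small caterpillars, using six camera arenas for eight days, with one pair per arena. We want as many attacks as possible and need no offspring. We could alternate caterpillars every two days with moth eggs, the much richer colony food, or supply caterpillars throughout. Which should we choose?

One option puts a different treatment before every recording period, and its effects may persist. Eggs precede the caterpillars as saline precedes the agar, although here the count falls because appetite does. Anyone accepting half the footage in return for better-fed bugs would get much less.

Orius can largely wait two days for its next rich meal, probably on reserves, taking about a third as many caterpillars even when offered nothing else. With half as many caterpillar periods too, alternation yields roughly 15% of the kills. Supply caterpillars throughout, renewing a surplus every two days. Start that diet before filming, and count survivors to check that pairs are approaching the expected nine or so kills per period.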